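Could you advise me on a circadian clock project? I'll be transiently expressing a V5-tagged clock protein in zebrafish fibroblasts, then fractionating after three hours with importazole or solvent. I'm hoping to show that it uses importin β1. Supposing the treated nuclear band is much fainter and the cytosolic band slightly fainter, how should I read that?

Import could well be impaired. Importazole can dim both bands in transiently transfected human cells, so allow for that possibility in fish cells, and don't rely on nuclear fading alone. Add a V5-tagged protein that stays outside the nucleus. Check both constructs in unfractionated lysate, since experience varies between labs and the control might not mirror your protein. Then divide treated by solvent signal in each fraction. If the totals sink together, conclude that import is impaired only if your protein's nuclear quotient is consistently below its cytosolic quotient and the control has no comparable nuclear drop.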